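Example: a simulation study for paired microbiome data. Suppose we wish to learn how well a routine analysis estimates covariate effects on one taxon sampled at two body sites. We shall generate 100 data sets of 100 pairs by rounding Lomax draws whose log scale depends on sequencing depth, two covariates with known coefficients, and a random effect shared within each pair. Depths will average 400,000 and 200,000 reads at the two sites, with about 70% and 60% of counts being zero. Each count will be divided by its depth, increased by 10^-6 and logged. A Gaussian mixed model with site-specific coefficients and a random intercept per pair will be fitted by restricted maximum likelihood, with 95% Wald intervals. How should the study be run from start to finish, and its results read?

Follow a covariate effect through your pipeline. It begins as a shift in log scale, which logging the unrounded draws would preserve. Rounding then turns everything below 0.5 into zero, and all those zeros become −13.8, whatever their depth or covariates. For 60–70% of observations, the variation carrying your effect is left behind.

The pseudocount determines how much comes back when a zero becomes a one. At average depths, one read sits only about 1.25 log units above the floor at the first site and 1.8 at the second. Those steps are too small to replace the lost signal. As a rough estimate, depending on Lomax shape and pair variance, slopes will retain 40–65% of their true size. A much smaller pseudocount could instead inflate them, so tuning it is no general repair.

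Because the sites differ in depth and zero fraction, they will also be attenuated differently, and equal true effects can appear site-specific.

Fix your parameters and seeds, generate the data, verify the zero fractions, then transform and fit, recording failed or singular fits. Report bias, mean squared error, interval width and coverage for each coefficient at each site. Refit the same data using logged, unrounded draws divided by depth, which should recover the slopes, and using pseudocounts tenfold higher and lower. Expect the planned analysis to pull nonzero effects towards zero, with coverage well below 95% for sizeable effects. Read narrow intervals as precision about a pseudocount-dependent quantity. To recover the generating coefficients, fit a rounded-Lomax mixed model that includes log depth.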